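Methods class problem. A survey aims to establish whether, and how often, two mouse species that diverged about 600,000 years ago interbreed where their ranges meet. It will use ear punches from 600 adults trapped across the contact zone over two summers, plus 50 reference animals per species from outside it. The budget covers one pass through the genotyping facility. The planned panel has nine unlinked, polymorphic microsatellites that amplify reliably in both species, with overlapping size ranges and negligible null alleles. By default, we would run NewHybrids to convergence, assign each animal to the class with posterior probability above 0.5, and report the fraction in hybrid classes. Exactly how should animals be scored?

Your scoring rule can only work if the genotypes distinguish the classes. Reliable amplification, negligible null alleles and independent loci remove several sources of error, and 50 references per species give reasonable estimates of common allele frequencies. But polymorphism within species does not establish differences between them. After 600,000 years, microsatellites can share allele sizes through both ancestry and recurrent mutation, and your overlapping ranges give no assurance that any locus is diagnostic.

Even with nine perfectly diagnostic loci, a second-generation backcross would look pure with probability 0.75 to the ninth power, about 8%, and a third-generation backcross about 30% of the time. With shared alleles, first-generation backcrosses can also look pure, while pure animals carrying alleles commoner in the other species can look admixed. Misclassifying just 2% of 600 pure animals would produce twelve hybrids, enough to answer your question of whether they interbreed incorrectly.

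Running NewHybrids to convergence cannot supply the missing information. Raising the threshold above 0.5 would reduce false hybrids but leave more real ones unassigned. Simulations from your references might show that the panel is adequate for F1s, but you would learn that only after spending your single pass. The risk of an uninterpretable hybrid fraction is too high, so change the markers before genotyping.

Use that pass for roughly 100 to 200 SNPs spread across the genome and chosen for fixed differences. I am assuming that sequence data exist for both species and that a targeted panel fits your budget. Retain the loci that prove diagnostic or nearly so in your references, then score each animal by hybrid index and interspecific heterozygosity. Parentals should have an index near 0 or 1 and heterozygosity near zero, F1s 0.5 and 1, F2s 0.5 and 0.5, and first backcrosses 0.25 or 0.75 and 0.5. Set class boundaries from simulated crosses that include genotyping error, and report F1s and later-generation hybrids separately, with confidence intervals.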